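A protein chemist naturally takes well-washed maltose-binding protein to be empty and open. When it comes from mammalian cells, however, it may be shut, probably on a molecule acquired from the host. Maltose then produces no movement, and distances recorded for the open form really describe the closed one.

A bacteriologist may similarly regard a medium as free of iron carriers because none was added. If it contains casamino acids, a digest of milk protein, the supplement itself can ferry iron into cells and conceal a test compound's benefit. Both reference conditions have been defined by what was pipetted, overlooking what was present.

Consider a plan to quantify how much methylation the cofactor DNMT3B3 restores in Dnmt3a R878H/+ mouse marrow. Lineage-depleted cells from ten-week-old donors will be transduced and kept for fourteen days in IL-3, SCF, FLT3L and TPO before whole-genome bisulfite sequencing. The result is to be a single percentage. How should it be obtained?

Any percentage needs a zero, and a system with its own source of the tested activity shifts that zero. Residual DNMT3A occupies the place of the host molecule and the digest. Counting from fresh marrow would award its work to DNMT3B3, while the raw gain over cultured cells could look unimpressive. Unlike a supplement, this source cannot be left out, because DNMT3B3 needs DNMT3A to act.

It must therefore be measured. R878H/+ cells partly remethylate during such a culture even with empty vector, probably because DNMT3A expression stays high, whereas Dnmt3a-null cells change little. Define hypomethylated regions from fresh mutant and wild-type marrow, and score those same regions in every culture. Include wild-type DNMT3A as a positive control, and harvest an empty-vector arm on day fourteen. With that arm's mean as C and fresh wild type as W, report 100 × (treated − C)/(W − C).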